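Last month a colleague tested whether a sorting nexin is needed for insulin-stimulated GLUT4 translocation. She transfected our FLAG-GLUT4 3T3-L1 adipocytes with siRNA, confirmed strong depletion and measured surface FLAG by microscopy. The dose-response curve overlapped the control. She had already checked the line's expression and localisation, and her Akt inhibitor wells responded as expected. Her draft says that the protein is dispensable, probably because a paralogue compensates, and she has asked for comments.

The work is careful, but it supports only the statement that surface FLAG was unaffected. The inhibitor wells show that the construct reports an acute signalling block. It could do that and still overlook a knockdown that impairs native GLUT4 traffic.

The most useful next experiment is to repeat her knockdown in parental adipocytes, staining live, cold, glucose-free cells with LM048 before fixation and measuring total GLUT4 separately. The paralogue explanation should wait for that result.

Before we use the FLAG line for more genes, she should also deplete about ten established regulators, including Rab10, Stx6 and Vps45, to a similar extent in both lines. She should co-stain transferrin receptor, express each signal relative to non-targeting siRNA at the same insulin dose, and regress FLAG-line responses against parental ones. A GLUT4 slope near one with replicate-level scatter would support the line. A flat slope despite matching transferrin receptor responses would point to the construct, while two flat slopes would suggest transfection trouble or noise. Evidence for this failure is narrow, so our line may prove sound.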